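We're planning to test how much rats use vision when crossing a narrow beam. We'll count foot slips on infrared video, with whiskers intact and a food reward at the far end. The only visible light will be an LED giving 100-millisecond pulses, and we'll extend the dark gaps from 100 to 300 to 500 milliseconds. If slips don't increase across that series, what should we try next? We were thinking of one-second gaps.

Before extending a series, check whether each step takes away one challenge as it adds another. When that happens, a flat result can conceal real effects, and going further repeats the trade.

Your gaps increase darkness from 50% to 75% to 83%, while slowing the flashes from 5 to 2.5 to about 1.7 Hz. One-second gaps would continue both trends. You might end up deciding that the rats ignore vision, when even the first condition had disturbed them as much as any.

Human strobe goggles show why such levels can't be assumed to be ordered doses. As occlusion grows their flicker slows, and healthy single-leg sway on a firm surface stops rising by about 50% occlusion. People with ankle instability may even be less steady at the faster setting. The mechanism is unproven, and whether rats do anything similar needs checking.

First compare your conditions with steady light and complete darkness, to learn whether losing vision affects this task at all. If it does, cross 25%, 50% and 75% darkness with 2 and 5 Hz, keeping pulse brightness constant and counterbalancing order. A rate effect should appear as a difference at matched darkness. For a graded challenge without flicker, pilot steady dimming.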